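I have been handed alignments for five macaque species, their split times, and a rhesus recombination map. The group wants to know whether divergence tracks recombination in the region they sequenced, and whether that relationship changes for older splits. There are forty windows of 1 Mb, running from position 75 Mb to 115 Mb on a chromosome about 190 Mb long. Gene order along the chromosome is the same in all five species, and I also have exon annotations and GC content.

The usual approach is to pool every window, and its flaw appears when the pool includes chromosome ends that both recombine heavily and diverge quickly. Those windows can make the covariance positive even while the interior covariance is negative and falling with split time.

My windows, however, are all at least 75 Mb from either tip. The middle half runs from about 48 to 143 Mb, so they already sit well inside it. There are no ends to remove, and discarding the edges of this region would only cost precision. I will use all forty.

For each species pair, I will calculate the covariance of divergence with recombination and plot it against split time. Half the slope estimates the covariance of substitution rate with recombination, provided ancestral diversity is not driving the trend. I will check exon density and GC content, and get intervals by resampling the same blocks for every pair.

Findings on this relationship differ between labs, so I will check its sign against those intervals and limit my conclusion to this region.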